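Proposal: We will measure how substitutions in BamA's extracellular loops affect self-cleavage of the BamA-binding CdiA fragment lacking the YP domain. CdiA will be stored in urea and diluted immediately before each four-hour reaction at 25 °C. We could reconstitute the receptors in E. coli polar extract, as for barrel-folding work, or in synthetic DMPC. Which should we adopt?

Review: Aggregation during storage is the obvious concern, but keeping CdiA denatured until use addresses it.

What matters more is that the case for one option rests on a different function of the same protein. Such evidence transfers only so far as the two functions have the same requirements. CdiA appears to attach to BamA and insert without its gating action, so successful folding is no assurance. In extract, even wild-type receptor gives no detectable cleavage, and harmless substitutions would be indistinguishable from disabling ones.

Adopt DMPC, the most effective of the saturated C10–C14 phosphatidylcholines that support this reaction. Although a thin bilayer might seem to make the receptor dispensable, only about a tenth of the CdiA is cleaved without BamA, against over 70% with it. Reconstitute every variant at about 600 lipids per protein, and use 2.5 µM receptor with 1 µM CdiA. Keep the temperature steady, as DMPC melts near 24 °C, and score each variant between wild-type and empty-liposome controls.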